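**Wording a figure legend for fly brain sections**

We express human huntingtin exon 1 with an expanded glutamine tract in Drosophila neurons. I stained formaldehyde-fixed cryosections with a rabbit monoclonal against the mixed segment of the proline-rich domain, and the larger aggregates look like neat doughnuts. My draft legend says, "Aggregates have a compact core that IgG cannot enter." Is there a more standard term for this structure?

**Best answer:** For now, write "The epitope was detected at the aggregate rim," and mention that this appearance varies with the clone. An inclusion outlined by one monoclonal can be labeled throughout by another against the same domain, so your doughnuts don't establish that IgG is shut out.

To find out, apply your rabbit antibody together with a mouse antibody against the pure proline repeats. Skip antigen retrieval, which could change the difference you are looking for, and process nontransgenic brains alongside. Plot both intensities along a line through each aggregate's middle. Classify everything visible in either channel as ringed, filled or unlabeled for each antibody.

Mouse signal inside a rabbit doughnut makes general exclusion unlikely, and your legend can say that epitope availability differs between rim and interior. If both give doughnuts, try more proline-repeat clones. Should those agree, poor penetration, masking and epitope loss all remain possible.

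These tendencies come from mostly qualitative work in cultured cells and one mouse model, so let your own sections show whether they hold in flies.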